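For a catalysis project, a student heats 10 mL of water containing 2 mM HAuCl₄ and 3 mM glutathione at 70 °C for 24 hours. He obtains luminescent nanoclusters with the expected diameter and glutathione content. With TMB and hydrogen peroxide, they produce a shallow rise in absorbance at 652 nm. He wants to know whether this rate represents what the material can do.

Glutathione-capped gold clusters of similar size and ligand content can differ greatly in catalytic rate, depending on the pH at which they grew.

Question 1. Has he reached the material's limit?

He almost certainly has not. His mixture was near pH 2, whereas growth near pH 10 can raise activity about thirtyfold. The mechanism remains unproven, and his structural checks would not reveal the shortfall.

Question 2. What should he change?

He should combine 7.36 mL water, 1.00 mL of fresh 20 mM HAuCl₄ and 1.50 mL of 20 mM reduced glutathione. He should then add 140 µL of 1 M NaOH and check for pH 10 before heating as he did originally.

Question 3. Should he also test the product in base?

No, the color reaction needs acid, however the clusters were grown. He should purify both batches identically and assay equal amounts of gold in TMB with 1 M peroxide near pH 3. Comparing initial slopes, each minus the cluster-free blank, lets him verify a gain for which evidence is still sparse.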